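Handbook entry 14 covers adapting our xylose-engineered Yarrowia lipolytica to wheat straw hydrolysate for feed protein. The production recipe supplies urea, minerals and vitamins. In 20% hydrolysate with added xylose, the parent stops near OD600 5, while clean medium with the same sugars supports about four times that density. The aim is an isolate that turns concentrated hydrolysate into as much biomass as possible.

The telling detail is a plateau far below what the sugars could support. Xylose is used late, so these cultures may stop before reaching it. Passaging them unchanged could improve tolerance without selecting for xylose use.

1. Assay the spent medium. The evidence for enrichment is limited and may not carry over to Yarrowia. If xylose is gone, enrichment may be unnecessary.
2. If xylose remains, give most lines 10 g/L yeast extract, so that growth continues into the xylose phase. Keep a minority on the production recipe for comparison.
3. Restart at OD600 0.1 or less, since heavy inocula survive without adapting.
4. Transfer as growth flattens, confirming xylose depletion. Branch stalled mineral lines into extract so that they also face selection on xylose.
5. Raise hydrolysate strength once lag and density stop improving, to renew the pressure.
6. Screen every line's isolates in concentrated hydrolysate with production supplements. Some enriched isolates may keep their xylose use there, while others grow poorly. Rank by leftover xylose and biomass first, because quick starters may never finish.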